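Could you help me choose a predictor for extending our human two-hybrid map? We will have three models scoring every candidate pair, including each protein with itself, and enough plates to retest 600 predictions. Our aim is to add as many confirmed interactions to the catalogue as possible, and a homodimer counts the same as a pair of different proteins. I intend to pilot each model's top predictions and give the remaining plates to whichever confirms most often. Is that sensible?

Yes. In a human two-hybrid map, a predictor can collect many confirmed hits while proposing almost nothing but self-pairs. That misleads people who want new partners, and they need to compare models with self-pairs removed. You value homodimers equally, so the pooled confirmation rate measures exactly what you want.

Exclude interactions already catalogued, rank all remaining pairs together, and run your pilot with positive and random reference pairs. Calculate positives/(positives + negatives), listing failed tests and autoactivators separately. Then give the remaining plates to the model with the highest rate.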